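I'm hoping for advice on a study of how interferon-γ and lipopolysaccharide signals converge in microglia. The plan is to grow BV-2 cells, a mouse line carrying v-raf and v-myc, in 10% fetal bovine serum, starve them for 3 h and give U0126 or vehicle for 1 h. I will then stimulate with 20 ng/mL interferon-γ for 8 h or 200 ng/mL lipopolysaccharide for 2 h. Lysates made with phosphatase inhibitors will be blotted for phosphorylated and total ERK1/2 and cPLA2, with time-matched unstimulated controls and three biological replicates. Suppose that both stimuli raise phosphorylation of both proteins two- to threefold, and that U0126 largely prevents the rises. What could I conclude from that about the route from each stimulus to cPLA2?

I start with the wiring. U0126 blocks MEK1/2, which activates ERK1/2, and ERK can phosphorylate cPLA2 at Ser505. Assuming that is the site the antibody detects, losing both rises with the inhibitor fits a well-established route.

My first hesitation is v-raf, which sits upstream of MEK and could keep the pathway switched on. To spoil this experiment, it would have to leave ERK near its ceiling or account for the apparent stimulation. A two- to threefold rise over time-matched controls shows that there is room to respond, and the oncogenes are present in both groups. They may alter the baseline and kinetics relative to primary microglia, but they are unlikely to have invented a connection that is ordinary in myeloid cells.

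I also consider p38, which can phosphorylate the same site, particularly after lipopolysaccharide. If it supplied most of the signal independently, though, U0126 would leave most of the rise intact. Finally, eight hours of interferon-γ allows new gene expression and secreted mediators to intervene. That is quite plausible, but it concerns how ERK becomes activated and leaves the downstream dependence unchanged.

I would conclude that, in BV-2 cells at these times, both stimuli increase cPLA2 phosphorylation largely through MEK1/2 and ERK1/2, so their routes converge at or above MEK. The design supports that reading. It leaves open whether interferon-γ reaches ERK directly, and I would describe the outcome as phosphorylation, since cPLA2 activity also depends on calcium and membrane recruitment.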